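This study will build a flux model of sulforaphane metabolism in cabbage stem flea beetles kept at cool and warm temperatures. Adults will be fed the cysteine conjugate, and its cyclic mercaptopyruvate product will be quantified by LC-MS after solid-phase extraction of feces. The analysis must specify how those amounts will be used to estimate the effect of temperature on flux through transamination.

These amounts will not be equated with transamination, because a nitrogen-retaining 4-amino analogue partly converts to the measured product during extraction, in unknown proportion. We will screen crude extracts and precursor-free diet controls for the analogue, 0.984 Da lighter. If it appears, we will feed [¹³C₃,¹⁵N]cysteine conjugate to confirm a four-dalton gain rather than three, distinguishing the products by retention time. Neither check apportions the routes, so we will try assaying tissue extracts for keto acid and oxygen dependence. Until assays separate transamination from amino-group oxidation, the model will leave this flux unassigned.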